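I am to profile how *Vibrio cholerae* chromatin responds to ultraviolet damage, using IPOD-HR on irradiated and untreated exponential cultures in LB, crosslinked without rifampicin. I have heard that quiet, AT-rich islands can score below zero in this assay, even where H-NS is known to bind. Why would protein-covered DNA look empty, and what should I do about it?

The depletion itself is real, in one strain at least, under conditions like my untreated ones. Polymerase subtraction cannot be its source, since the scores are negative before that step. Bound H-NS probably accounts for many of these regions. Its complexes might partition away from the phenol-chloroform interphase, but that has not been shown, and quiet, AT-rich DNA might just be recovered poorly with or without H-NS.

I can proceed without settling this. A search for enrichment alone would skip such islands, along with any response they make to damage. I need extended domains both above and below zero, listed separately. For each negative one, beginning with known silenced islands, I will plot every replicate's unsubtracted signal beside input coverage and polymerase occupancy. Repeatable depletion, ample input and little polymerase together make it a candidate silenced region, though they do not prove binding. If one is missing, I will infer no binding from the dip.

Treatment can alter the signal, so I will call both signs in the irradiated and untreated samples alike, then compare them class by class.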